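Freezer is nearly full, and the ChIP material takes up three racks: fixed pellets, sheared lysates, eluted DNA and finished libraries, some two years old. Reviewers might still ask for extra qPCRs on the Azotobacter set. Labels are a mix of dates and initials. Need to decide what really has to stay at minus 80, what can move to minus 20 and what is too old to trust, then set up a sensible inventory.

I'll keep fixed pellets and sheared lysates worth saving at minus 80, and move eluted DNA and libraries to a manual defrost minus 20. Nothing from the Azotobacter set gets thrown out until the paper is accepted.

- Fixed pellets are my best backup for repeat IPs. Beyond about a year, I'll check enrichment at a known site before relying on them.
- Sheared lysates age worst, so those over a year old from finished projects go first.
- Purified ChIP DNA usually lasts years, but dilute samples suffer from evaporation, adsorption and repeated thawing.
- Libraries keep for years and just need their size and concentration rechecked before sequencing.

For the reviewers, I'll box the Azotobacter eluates with their matching inputs and, if volume allows, rerun one positive and one negative locus. If percent input matches the old values, they're usable. Otherwise, I'll go back to pellets or fresh cultures, since amplified libraries can distort enrichment.

The inventory can be one shared spreadsheet with a row per tube: unique ID, original label, project, strain, material, date, owner, matching input, volume, box position and discard date. I'll sort on dry ice, photograph each box and add cryolabels only to the keepers. Anything I can't trace to a notebook gets two weeks in a claim box before it goes.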